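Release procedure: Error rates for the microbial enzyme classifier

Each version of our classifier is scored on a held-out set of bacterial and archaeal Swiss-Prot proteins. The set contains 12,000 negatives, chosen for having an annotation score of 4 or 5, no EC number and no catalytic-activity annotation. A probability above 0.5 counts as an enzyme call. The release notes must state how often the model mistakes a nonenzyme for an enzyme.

1. Refresh all 12,000 records, including names, families, reactions, EC numbers, Gene Ontology terms and cautions. Our selection misses catalysis recorded in other fields, so the raw rate may penalize correct calls.
2. Conceal the predictions, so that grading stays independent of the model.
3. Screen first for pseudoenzymes, inhibitors and noncatalytic subunits, because they often carry enzyme-like names.
4. Assign grades, since evidence varies in strength. "Enzyme" needs an explicit catalytic annotation, and "likely enzyme" needs name, family or tentative support. "Nonenzyme" needs a known noncatalytic role and no sign of catalysis. Everything else is "uncertain".
5. Read examples from each grade to catch bad rules. Little more than half may qualify as nonenzymes, but that expectation is weakly established, so rely on our own counts.
6. Compare size, mean probability and call rate across grades. This is the decisive check, because excess calls in the enzyme grades point to mislabeling.
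7. Publish rates for all proteins lacking enzyme annotation, for nonenzymes, and for nonenzymes plus uncertain entries. Nonenzymes alone may flatter the model.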